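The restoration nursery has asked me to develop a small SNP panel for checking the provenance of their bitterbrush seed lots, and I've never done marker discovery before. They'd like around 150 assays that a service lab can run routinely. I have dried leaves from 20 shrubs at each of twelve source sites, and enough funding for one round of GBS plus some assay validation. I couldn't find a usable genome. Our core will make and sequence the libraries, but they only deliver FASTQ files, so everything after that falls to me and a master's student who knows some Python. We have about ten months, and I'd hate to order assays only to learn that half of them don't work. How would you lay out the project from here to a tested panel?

I'd discover SNPs de novo and confirm that the sources are distinguishable before ordering assays.

- In months 1 to 3, test extractions (bitterbrush is tannin-rich), then sequence all 240 shrubs plus 12 replicates, paired-end, aiming for 20x.
- In months 4 to 6, assemble in Stacks. If well-covered shrubs share few tags, cstacks may be losing them. Try merging their sample-labelled consensus sequences with ustacks -m 1, keeping widely shared tags and collapsing those at least 98% identical before mapping, so alleles align together. Keep one reproducible SNP per locus, with 50 clean bases on each side, rejecting excess depth or heterozygosity as likely paralogs. Choose 250 that separate sites, testing assignment on shrubs excluded from selection. Merge indistinguishable sites into regions.
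- In months 7 to 10, trial 24 assays, then order the rest and keep the best 150 by call rate and agreement with GBS.

Choose the service lab early. Amplicon sequencing suits large batches, while KASP suits fewer markers. Validate on real seed too, about 30 individually genotyped seeds per lot.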